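F4/80 staining is supposed to tell me which cells are macrophages. I read today that in brown fat from chilled mice it takes in dendritic cells too, and that these probably account for most of the dividing cells it marks. I would have called that macrophage proliferation.

Legiolert, a water test, scores brown or turbid wells as *Legionella pneumophila*. Other bacteria can turn the wells too, so one outlet can read falsely high while another in the same plumbing reads true. In both cases, an identifier is trusted somewhere it was never vetted.

Now for my own job.

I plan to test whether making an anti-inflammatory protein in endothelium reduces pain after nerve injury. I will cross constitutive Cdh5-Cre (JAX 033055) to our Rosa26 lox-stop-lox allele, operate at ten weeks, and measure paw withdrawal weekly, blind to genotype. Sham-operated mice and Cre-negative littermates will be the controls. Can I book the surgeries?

My only evidence for "endothelium" is the driver, which makes it my F4/80. Good labelling in the aorta would no more vouch for a ganglion than one tap does for another. And this strain does recombine in nearly all dorsal root and nodose neurons, probably from a short spell of embryonic expression. The cells that sense the paw could be making my protein, and I would attribute any relief to vessels. Neither control would expose that.

So the booking waits. I will stain lumbar ganglia from several untreated adults for NeuN, CD31 and the transgene product, and count positive neurons. Stellate ganglia won't do, since their sympathetic neurons are spared. I will also breed the allele to Tie2-Cre, which spares dorsal root neurons, and confirm endothelial expression in both crosses. Relief with Cdh5-Cre alone would implicate neurons.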